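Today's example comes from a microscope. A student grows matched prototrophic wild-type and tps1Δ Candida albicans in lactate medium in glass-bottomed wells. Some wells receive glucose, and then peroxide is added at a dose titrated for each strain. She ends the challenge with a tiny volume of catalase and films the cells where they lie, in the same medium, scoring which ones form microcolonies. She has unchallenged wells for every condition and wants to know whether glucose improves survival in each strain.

Now, when would this mutant give us a misleading survival figure? The danger comes when you transfer it from growth medium into a buffer such as PBS. Trehalose-deficient cells can die there, apparently from hypoosmotic shock. If injured and healthy cells die in different proportions, dividing one count by the other leaves that error in your answer.

But follow her cells from beginning to end. They stay in their own medium, in the same well. Nobody washes them or takes them through a dilution series, so that source of death is absent. She has no diluent to validate and no reason to add sorbitol.

She should do the ordinary calculation. For each well, divide the number of cells that form microcolonies by the number tracked. Divide that fraction by the fraction in the corresponding unchallenged well. Then compare survival with and without glucose, within each strain at the same peroxide dose, across independent cultures. If glucose consistently raises survival, she can report that it protects that strain under these conditions.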